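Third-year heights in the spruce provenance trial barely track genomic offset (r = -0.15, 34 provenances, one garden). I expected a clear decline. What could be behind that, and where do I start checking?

My best bet is that third-year height in one garden is a weak test of offset. Early spruce growth largely reflects how long each provenance keeps growing, so trees from milder origins often lead until frost or drought catches them. Your estimate is also imprecise: with 34 provenances, the 95% interval runs from about -0.46 to 0.20, which includes a moderate decline.

First confirm that you calculated offset between each provenance's home climate and the garden's climate during the trial years. An offset to future climate at the home site answers a different question and would need recalculating.

Then plot height against garden temperature minus source temperature, and fit a quadratic. If warm sources are tall and cold sources short, offset is hiding the pattern because it ignores the direction of transfer. Add source temperature or latitude as a covariate and see whether offset explains what remains. If all the transfers are small, the garden may simply impose too little mismatch.

Next, check how noisy the heights are. Fit a mixed model with provenance and block, adding row and column effects on patchy ground and planting height for nursery carryover. Try the latest annual increment too, and flag browsed or broken leaders. If provenances barely differ, no predictor will correlate well. Analyse survival separately, since measuring only survivors can hide maladaptation.

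Finally, compare offset with plain climate distance. If climate distance predicts growth clearly better, revisit the genomic model, trying fewer, biologically relevant variables and fitting with and without structure correction, which can remove real adaptive clines. If you fitted correlated variables in one LFMM, 34 provenances may be too few to separate their effects. Provided they probably include the real drivers, try one LFMM per variable, stack the effect sizes into one matrix for the geometric offset, and see whether that tracks growth better.

If neither offset nor climate distance predicts anything, score bud flush, bud set and frost injury next season, as these reveal climatic adaptation earlier, and remeasure height at six to ten years. If you can add a second garden, choose a colder or drier site.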